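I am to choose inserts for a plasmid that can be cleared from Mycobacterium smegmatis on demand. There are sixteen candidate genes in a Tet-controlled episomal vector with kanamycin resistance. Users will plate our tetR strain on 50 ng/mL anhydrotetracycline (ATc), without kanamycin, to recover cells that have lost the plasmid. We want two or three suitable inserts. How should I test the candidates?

The obvious assay is growth with and without ATc, which holds sixteen different proteins to one level of induction. Any that need more will look inert. Since ATc can leave TetR partly in control, I might well miss a real inhibitor that transformation into repressor-free cells would expose.

Would that change my choice? It would matter if I were cataloguing which genes can inhibit growth. But the finished plasmid has to work in this tetR strain at 50 ng/mL, and a gene that acts only at higher expression is as useless for that as one that never acts.

So I will spot tenfold dilutions with and without 50 ng/mL ATc, keeping kanamycin in these test plates so that I score plasmid-bearing cells. With empty vector for comparison, I will take the inserts that combine healthy uninduced growth with the fewest survivors on induction.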